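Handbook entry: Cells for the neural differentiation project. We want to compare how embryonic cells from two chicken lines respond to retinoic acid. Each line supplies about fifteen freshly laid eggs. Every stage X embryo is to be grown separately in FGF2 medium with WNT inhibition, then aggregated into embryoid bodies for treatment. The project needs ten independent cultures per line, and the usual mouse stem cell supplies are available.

A rushed start on primary mouse embryonic fibroblasts would leave one or two cultures per line, because most chicken blastoderm cells differentiate on them in this medium. On STO mouse fibroblasts, expect colonies from most embryos.

1. Grow STO in DMEM with 10% fetal bovine serum. Stop their division with 10 µg/mL mitomycin C for two hours, wash, and freeze aliquots.
2. Thaw them onto 0.1% gelatin in 24-well plates a day ahead, so they can spread. Try spare embryos first, since this advice rests on limited evidence.
3. Seed one gently dissociated area pellucida per well with IWR-1 and XAV-939, which work best together but cannot compensate for unsuitable feeders.
4. Supply 4 ng/mL FGF2, since high doses impair passaging. Feed daily.
5. Passage with Accutase onto fresh STO after two to three days.
6. Check SSEA-1, POUV, SOX2 and NANOG, because prior differentiation would confound the retinoic acid response.
7. Make embryoid bodies early, at matched passages, because these cultures last only several passages.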